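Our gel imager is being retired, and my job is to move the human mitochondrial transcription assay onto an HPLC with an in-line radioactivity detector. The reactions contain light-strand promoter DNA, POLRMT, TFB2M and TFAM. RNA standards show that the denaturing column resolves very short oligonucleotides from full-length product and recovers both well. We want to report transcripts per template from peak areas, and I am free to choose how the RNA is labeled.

An end-labeled primer reaches the full-length peak only if the polymerase extends it productively, whatever detector I use. That makes primer choice my first concern.

A dinucleotide would be convenient, but on this promoter's three identical starting bases it would scatter label into slippage products and a dead-end trimer. Supplying that trimer, which matches +2 to +4, won't help. Its distinct last base looks stabilizing, yet it primes poorly. I need the +1 to +3 homopolymer with a radioactive 5′ phosphate, which the enzyme carries efficiently to run-off.

Support for this choice is qualitative, so my first three injections will be controls. With only the repeated nucleotide, a series of peaks would warn me of slippage. With only the +4 nucleotide, I want a strong tetramer peak. With all four NTPs, I want RNA of the right length.

After titrating primer and TFAM, I'll quench within the linear phase. I'll divide run-off area by total radioactive area, including unused primer, and multiply by the ratio of total primer to template. That gives primed transcripts per template.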